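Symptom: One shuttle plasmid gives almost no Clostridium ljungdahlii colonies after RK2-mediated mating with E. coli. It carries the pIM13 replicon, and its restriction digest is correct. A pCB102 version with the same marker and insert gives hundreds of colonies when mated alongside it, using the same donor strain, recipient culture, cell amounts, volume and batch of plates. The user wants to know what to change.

Switching replicons is the natural first move, and here it is right. Moisture deserves suspicion when matings on fresh or bagged plates, or in large volumes, give poor yields across constructs. In this case the pCB102 plasmid transfers well under identical conditions, so plate water does not explain the gap. The replicon can, since pIM13 may yield around a hundredfold fewer colonies in this species. Use the pCB102 version and keep your mating procedure. Confirm intact transfer by recovering the plasmid into E. coli and digesting it.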